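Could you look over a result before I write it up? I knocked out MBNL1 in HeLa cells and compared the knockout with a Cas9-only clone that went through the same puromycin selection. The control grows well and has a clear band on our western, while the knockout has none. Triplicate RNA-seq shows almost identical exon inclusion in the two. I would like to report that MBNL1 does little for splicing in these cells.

Data like yours can arise when a selected control keeps its band but makes far less protein than the parental line, so only the most sensitive exons differ from the knockout. How often this happens is unknown, so check yours. Blot both clones beside 100%, 50%, 25% and 12.5% parental lysate, with a loading marker. If the control is low, repeat the comparison with parental cells and a clone near their level. Until then, report that these clones did not differ detectably and that an effect at normal MBNL1 levels remains possible.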